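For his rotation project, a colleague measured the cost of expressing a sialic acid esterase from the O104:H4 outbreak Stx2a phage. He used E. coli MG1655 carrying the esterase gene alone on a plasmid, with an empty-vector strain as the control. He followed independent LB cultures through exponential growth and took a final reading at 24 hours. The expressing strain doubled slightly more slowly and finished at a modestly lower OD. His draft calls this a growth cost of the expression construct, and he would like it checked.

A low final OD needs special care when K-12 harbors the outbreak phage, or a close relative, as a functional prophage. Those lysogens can grow at the parent's rate in LB and then crash early in stationary phase, probably because the prophage induces and lyses its host. Here, the only part of that phage present is one esterase gene on a plasmid. Its induction, replication, and lysis machinery is absent, so that explanation does not apply. Phage titers and phage-to-chromosome qPCR are unnecessary, and the ordinary comparison with the empty vector is right.

He can complete it as follows.

1. He should confirm from his records that both strains had the same medium, antibiotic concentration, starting density, and shaking, and that the starters were of similar age.

2. He should subtract the medium blank and use readings within the instrument's linear range, correcting for any dilution of dense samples.

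3. For each culture, he should fit a straight line to ln(OD) against time during exponential growth. The slope is the growth rate, and the doubling time is ln(2) divided by that slope.

4. He should express the rate cost as 1 − (rate of the expressing strain/rate of the control). The corresponding yield cost is 1 − (final OD of the expressing strain/final OD of the control).

5. He should average technical repeats within each biological replicate, then report both costs with confidence intervals across the independent cultures. If the strains were run together on several days, the comparison should be paired by day.

Provided the intervals support a difference, his reading is sound: the construct imposes a modest growth cost in LB. These measurements do not distinguish the expense of making the protein from an effect of its activity, but his draft does not claim to. He can go ahead with it.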